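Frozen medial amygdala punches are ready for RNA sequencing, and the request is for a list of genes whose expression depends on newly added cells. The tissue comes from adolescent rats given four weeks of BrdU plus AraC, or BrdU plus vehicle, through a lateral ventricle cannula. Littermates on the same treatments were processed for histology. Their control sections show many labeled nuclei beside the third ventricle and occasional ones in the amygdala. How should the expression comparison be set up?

The gene list has the requested meaning only if AraC removed new cells from the sampled tissue, and these sections cannot establish that. Both drugs act mainly near the ventricles when infused this way, and they appear to miss the medial amygdala even over four weeks. Sequencing now could compare two groups with equal numbers of new cells.

1. Keep the punches frozen. Expression differences could reflect drug effects elsewhere in the brain, while a lack of differences could simply mean that the drug never arrived.
2. Prepare a validation cohort of the same age, with only AraC or vehicle in the pumps. Match the original infusion so that the answer bears on the stored samples.
3. Give every rat intraperitoneal BrdU daily for the whole infusion, because the bloodstream can supply progenitors that ventricular fluid misses. The customary range is 50–200 mg/kg. Treat it as a starting point, and take the smallest dose that labels reliably and preserves growth.
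4. Score the amygdala alongside a positive control, such as the anteroventral periventricular nucleus. This separates failed delivery from limited reach. The counts are relative, since daily pulses miss some divisions.
5. Work out 1 − (mean AraC count ÷ mean vehicle count) for each site. This is the deciding measurement, because plentiful amygdala labeling shows only that the BrdU problem is solved.
6. Release the punches if both sites are depleted, noting that losses in other regions may also influence expression. If neither is depleted, investigate the pumps and dose. If only the control is depleted, the punches cannot answer this request. Collect new tissue after separately validating local infusion, or study a different region.

Limited penetration rests on qualitative observations in rats, with no known boundary. Repeat this check whenever the region, dose or species changes.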